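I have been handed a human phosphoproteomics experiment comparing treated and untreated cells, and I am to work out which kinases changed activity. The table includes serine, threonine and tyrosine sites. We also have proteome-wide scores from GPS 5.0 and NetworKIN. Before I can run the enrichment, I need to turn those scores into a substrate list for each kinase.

My instinct is to keep only the best scores, but enrichment can only distinguish kinases whose lists differ. Tightening generally helps NetworKIN, though it costs many phosphotyrosines. GPS tyrosine lists instead grow more alike between 15% and 4% false-positive rates, even across distant families. Their top scores may converge on well-studied sites, although that explanation is unproven.

So I will restrict the unfiltered scores to known phosphosites and try low, medium and high stringency, separately for each predictor and kinase class. For every pair I will calculate the Jaccard index, intersection size over union size, then count kinases reaching about 0.5 with any partner.

To look for study bias, I will check whether sites listed in more databases receive more kinases at high stringency. If overlap climbs, I will remove the most connected sites and recalculate to see whether they caused it.

I want the least overlap that still covers enough sites, starting from low stringency for GPS tyrosine kinases and high for the rest. Any kinases that remain entangled will be reported together.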